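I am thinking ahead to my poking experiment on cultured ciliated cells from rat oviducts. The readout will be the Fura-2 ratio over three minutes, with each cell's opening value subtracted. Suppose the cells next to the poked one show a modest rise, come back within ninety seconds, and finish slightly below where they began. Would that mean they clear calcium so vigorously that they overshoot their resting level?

The 340 and 380 nm signals can fall at different rates, so their ratio can sink without any poke. That alone could mimic quick clearance and undershoot. I need three unstimulated minutes, examined with and without background subtraction. If appreciable drift persists, I will first try fitting D(t) = a·exp(−bt) to at least 10 seconds of whole-field ratio, all before the poke, and multiplying my traces by D(0)/D(t). I will trust this only if the same window predicts the remaining unstimulated trace. Until the undershoot survives these checks, I won't call it vigorous clearance.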